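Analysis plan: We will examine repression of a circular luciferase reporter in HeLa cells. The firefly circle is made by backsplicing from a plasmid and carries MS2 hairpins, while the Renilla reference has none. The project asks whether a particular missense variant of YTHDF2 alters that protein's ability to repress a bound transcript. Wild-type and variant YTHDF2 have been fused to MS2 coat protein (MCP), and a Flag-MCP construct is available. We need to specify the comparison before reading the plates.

We will compare the two YTHDF2 fusions directly, as designed. Effector choice becomes a problem when the aim is to silence a circle as strongly as possible and candidates are picked by their known substrates. That habit overlooks CNOT7 and DCP1A, which are powerful when tethered despite the circle's lack of ends. Here the question concerns YTHDF2 itself, so there is no effector to select, and a stronger repressor would reveal nothing about the variant.

1. We will transfect wild-type, variant and Flag-MCP constructs in parallel, using equal DNA amounts and the same reporter mixture. Each independent transfection day will count as one biological replicate.
2. At 48 hours, we will subtract background, calculate firefly/Renilla for each well, and average the technical replicates.
3. We will obtain remaining output by dividing each fusion's ratio by that day's Flag-MCP ratio. Wild-type YTHDF2 is expected to repress modestly, probably by less than half. We will therefore use pilot variability to fix the number of replicates needed for a small difference.
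4. The primary estimate will be variant remaining output divided by wild-type remaining output. We will analyze its logarithm across days and report the back-transformed mean with a 95% confidence interval. A value above one will indicate weaker repression by the variant.
5. We will check that raw Renilla is steady, that a hairpin-free firefly reporter is unaffected, and that both fusions reach similar levels on an immunoblot. If wild-type repression is undetectable, the assay will be considered uninformative.
6. We will measure the circle by junction-spanning RT-qPCR and its linear precursor with separate primers, because effectors can also influence splicing or precursor abundance in plasmid assays.

Conclusions will apply to tethered YTHDF2 on this reporter. Tethering bypasses normal RNA recognition, so the assay will not establish how the variant binds or regulates natural circles.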